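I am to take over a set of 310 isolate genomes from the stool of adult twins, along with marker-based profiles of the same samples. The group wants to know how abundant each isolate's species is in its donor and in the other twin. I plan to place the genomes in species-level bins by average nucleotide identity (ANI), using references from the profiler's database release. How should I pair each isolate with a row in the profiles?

A profile row arises from reads hitting selected marker genes, whereas an ANI label arises from comparing whole genomes. These rules mostly agree, yet gut isolates from one bin can consistently be reported under another within the same release. Pairing by ANI alone could give both twins a false absence or another bin's abundance. The evidence rests on one MetaPhlAn4 database, so I have no rate to expect.

I'll take provisional FastANI labels from the best centroid hit above 94% identity and 30% alignment. Then I'll simulate reads for all failures and for random members of every bin, starting with an untested choice of three to five at tenfold coverage. Each genome goes alone through the twins' pipeline, with version, database and settings unchanged.

Confirmed labels stay. A unanimous replacement applies across its bin, although rare exceptions could escape me. For conflicting answers, I'll first run the remaining members, look for contamination and judge each one. ANI failures inherit the profiler's call, and genomes with neither label go. If a binned genome yields no detection, its abundance is unknown.

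This predicts where an isolate will be reported, without settling its species or guaranteeing a better twin comparison. I'll pair each isolate with the row that the check points to.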